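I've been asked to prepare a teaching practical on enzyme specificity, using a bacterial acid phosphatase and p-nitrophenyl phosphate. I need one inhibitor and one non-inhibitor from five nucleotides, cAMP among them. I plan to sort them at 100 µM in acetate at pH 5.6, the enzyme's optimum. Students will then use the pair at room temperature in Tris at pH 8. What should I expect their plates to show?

I'd be assigning roles in one setting and trusting them in a different one. That works only if each effect survives the move, and an effect's size and even its sign can depend on the setting.

My move is from acid to mild alkali. With enzymes of this family, cAMP can inhibit more strongly at pH 8, or go from stimulating at pH 5.6 to inhibiting at pH 8. The cause isn't known, and the evidence is too scant to forecast my enzyme or the other four compounds. So I can expect slower reactions, but can't yet write an answer key. I might reject my best inhibitor, or hand it out as the negative control.

I'll test all five at both pH values before labelling any. Starting from 15 nM enzyme and 1 mM substrate, I'll establish a linear range in each buffer, using more enzyme if pH 8 is too slow for a class period. Samples will be quenched in NaOH, blank-corrected and compared with vehicle at the same pH. The students' pair will come from the pH 8 results, and no tube gets marked "non-inhibitor" on the acidic result alone.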